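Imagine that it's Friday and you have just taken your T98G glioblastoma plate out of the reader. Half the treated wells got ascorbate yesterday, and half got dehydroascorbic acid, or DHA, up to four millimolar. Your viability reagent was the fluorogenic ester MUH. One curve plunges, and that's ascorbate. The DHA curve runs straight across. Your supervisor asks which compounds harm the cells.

Which curve would you double-check? Most people pick the dramatic one, but you should pick the flat one. MUH tells you how much esterase activity a well contains. With DHA, you can have nearly normal activity and only about half the cell material. Getting ascorbate right doesn't protect you from that.

So run it again, for one day and for two, and keep each plate after reading it. Wash it immediately and fix it in cold ten percent trichloroacetic acid for thirty minutes. Rinse, dry, and stain the protein with 0.4 percent sulforhodamine B in one percent acetic acid. Rinse with the acid, dry, dissolve in ten millimolar Tris base, and read 520 minus 620 nanometers. Subtract your blanks and express both assays relative to untreated wells. Count cells in neighboring wells too, especially as we know this behavior from very few lines.

If protein and counts go down together, tell your supervisor that both compounds act and DHA is the weaker. Did it kill the cells or slow them? For that, you need a dead-cell stain.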